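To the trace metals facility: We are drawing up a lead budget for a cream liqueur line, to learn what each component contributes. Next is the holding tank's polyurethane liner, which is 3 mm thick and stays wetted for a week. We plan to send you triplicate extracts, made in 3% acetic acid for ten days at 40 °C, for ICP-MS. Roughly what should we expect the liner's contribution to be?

Your budget would use release into one liquid as the ceiling for release into a very different one. A liquid removes only what it can reach and dissolve, so one that is aggressive towards some forms of an element can leave others untouched.

Here an aqueous acid is standing in for cream and alcohol. Your extracts might contain almost no lead, and you could strike the liner off your list while it remains a real source. Some elastomers release over a hundred times more lead into 50% ethanol than into this acid. Ethanol may draw out metal bound in organic additives, though that is unproven. Certain rubbers go the other way, and we can't predict a figure from the polymer's name.

Since acetic acid isn't reliably the worst case, please send two sets of extracts, one in the acid and one in 50% ethanol. Use separate pieces in polypropylene tubes, at 2 mL per cm² including cut edges, and keep your ten days at 40 °C. Incubate a blank of each liquid alongside them. Enter the higher lead result in the budget, scaled to the tank's ratio of area to volume. If that makes the liner a major contributor, confirm it in the liqueur itself.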